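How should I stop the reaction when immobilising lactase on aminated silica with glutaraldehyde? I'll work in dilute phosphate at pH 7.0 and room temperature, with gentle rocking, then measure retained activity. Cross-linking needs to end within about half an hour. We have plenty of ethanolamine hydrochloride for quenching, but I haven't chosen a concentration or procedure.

With a plentiful reagent and a free choice of dose, it is tempting to use lots. But processes often peak at moderate input, because harmful effects rise too. Some soil bacteria show strong mutation after a little ultraviolet light and hardly any after a lot, probably because the larger exposure kills the would-be mutants.

Your possible harmful effect is salt, since each amine arrives with a chloride. A concentrated quench might let cross-linking run on, and you would blame any lost activity on a delicate enzyme.

Lysine hydrochloride gives grounds for that suspicion. With 15 mM glutaraldehyde, it produces colour fastest around 50 mM, and less quickly at 200 than at 20 mM, seemingly owing to salt. Ethanolamine may differ, so measure it. Prepare 20, 50, 100, 150 and 200 mM in your buffer at pH 7.0. Include 50 mM with 150 mM NaCl, which should be slower than plain 50 mM if salt interferes. Assay remaining aldehyde at intervals to thirty minutes, treat the overnight value as a separate question, and use the dose that clears most by your deadline.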